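When does a count of objects stop being a count of units? Purified gene delivery vectors clump in plain buffer, probably through their surface sugars. Light scattering sizes each clump as one particle, so the preparation seems to contain objects several times larger than a single vector.

Yeast lacking the wall-cutting enzyme Cht3 stay attached after dividing in rich broth. Each bunch grows into one colony, so plating reports too few cells. Both measurements give a group a single entry.

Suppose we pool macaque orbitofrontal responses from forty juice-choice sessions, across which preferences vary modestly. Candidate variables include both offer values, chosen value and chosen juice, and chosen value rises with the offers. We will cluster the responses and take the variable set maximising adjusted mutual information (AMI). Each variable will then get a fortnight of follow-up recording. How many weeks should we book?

The booking rests on a tally of things that lie close together, and neighbours that cannot be resolved get counted once. Here the units are variables and the clumps are response clusters. Correlated variables have nearby centres, and shifting preferences broaden their clusters, probably merging them. AMI also penalises extra variables. We could book four weeks for eight weeks' work.

Unlike physical clumps, these cannot be dispersed by changing the medium, so the number needs its own estimate. Treat the AMI maximum as conservative: it can give two variables where regression supports four, though the evidence is too thin for a correction factor. Run regression, adding variables while each explains at least another 5% of responses. Book a fortnight for each, and use AMI to identify the best subset of that size.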